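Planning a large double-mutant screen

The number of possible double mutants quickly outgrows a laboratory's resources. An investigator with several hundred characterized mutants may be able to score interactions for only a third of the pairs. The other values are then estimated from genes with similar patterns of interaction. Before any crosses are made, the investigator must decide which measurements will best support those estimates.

When half or more of the pairs will remain untested, favor crossing a random panel against every gene. Recognizing similar genes requires shared partners, and scattering over N genes at coverage f provides only about Nf², probably making matches unreliable. The same budget buys a panel of roughly N(1 − √(1 − f)) partners common to all. Also measure some random pairs outside the panel, solely for validation. Scattering remains preferable from about 60% coverage. Because laboratories' findings disagree, test both designs first by repeatedly masking a comparable dense map.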